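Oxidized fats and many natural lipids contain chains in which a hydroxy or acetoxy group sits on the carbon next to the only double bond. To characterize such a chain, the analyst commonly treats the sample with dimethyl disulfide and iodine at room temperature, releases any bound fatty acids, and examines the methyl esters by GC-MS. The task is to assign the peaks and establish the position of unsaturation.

Look first for two isomeric allylic mono(methylthio) alkenes whenever the sample was an acetate or has undergone acid hydrolysis after derivatization. Searching only for the familiar gain of 94 mass units misses these main products.

Allylic acetates react chiefly by substitution, with sulfur entering at either end of the three-carbon unit. Little happens in a day. After four days, thioethers make up somewhat over half the mixture and tris(methylthio) compounds about a quarter. Free alcohols give mainly the normal bis(methylthio) adduct within a day. Unlike the adduct of an isolated alkene, however, it is destroyed by acetonitrile/HCl, leaving mostly thioethers with some dienes and tris compounds.

Begin by calculating molecular masses. Thioethers lie 12 below the acetate, and tris compounds lie 94 above the thioethers. An acetate of mass 354 thus gives 342 and 436.

Then calculate R and R′, the masses of the groups on either side of the unit. Cleavage beside the sulfur-bearing carbon gives m/z 86 + R from one thioether and 86 + R′ from the other. Examine spectra across each peak, reporting unresolved isomers as mixtures. The products are mainly trans, and a small, earlier peak with the same spectrum is probably cis.

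Recognize tris compounds, which may give several stereoisomer peaks, by ions at 60 + R and 60 + R′. Confirm the thioethers by NMR in CDCl3, using signals near 5.17 and 5.40 ppm (olefinic, 15 Hz), 2.99 (CH–S) and 1.97 (SMe).

Finally, establish the unit's orientation, since one precursor produces both thioethers. Hydrogenate a separate portion over Adams' catalyst before any hydrolysis, acetylate, methylate, and locate the oxygen by alpha cleavage. The original double bond joins the unit's other two carbons.

The proportions above have a narrow basis, chiefly in trans compounds. Measure them afresh when changing temperature, reaction time or iodine loading.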